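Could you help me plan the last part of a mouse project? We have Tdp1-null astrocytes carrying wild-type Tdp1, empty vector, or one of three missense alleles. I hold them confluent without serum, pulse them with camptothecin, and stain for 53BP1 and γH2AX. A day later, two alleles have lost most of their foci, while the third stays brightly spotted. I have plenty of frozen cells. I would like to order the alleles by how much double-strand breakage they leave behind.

Base the order on neutral comets from all five lines, above all the two mutants that seem to recover. Foci show signaling at breaks, and they can fade from broken DNA in one genotype while persisting in another. Your worst allele could therefore look mild. Because 53BP1 and γH2AX share a pathway, their agreement does not exclude this.

1. Pilot the dose, starting at 25 µM camptothecin for one hour, to obtain clear but unsaturated tails.
2. Collect each line untreated, at washout, and after 24 hours of serum-free recovery, with matched vehicle controls.
3. Embed the cells in agarose and lyse them. Electrophorese at 0.5 V/cm for one hour in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3. Tally apoptotic-looking comets separately, because death also fragments DNA.
4. In each of at least three independent experiments, calculate E(t) as treated minus vehicle mean tail moment at t hours after washout. Rank by E(24), give E(24)/E(0) as the fraction remaining, and leave indistinguishable alleles tied.
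5. Stain parallel cultures at the same dose and times, adding earlier points for kinetics. Call the decline "foci clearance" until repair is physically shown.
6. Where the assays disagree, use premature chromosome condensation. Fuse recovered astrocytes with mitotic cells at about five to one in 50% polyethylene glycol, and incubate with demecolcine for one hour at 37 °C. Spread, stain with Giemsa, and count fragments above untreated levels.

If tails and fragments outlast the foci, report unrepaired breaks that the staining misses. Compare each allele with empty vector too, since an inactive enzyme may obstruct backup repair.

Evidence for reversed rankings is narrow, and faulty signaling is an untested explanation, so your matched assays must establish what happens in astrocytes. No general factor corrects foci counts. They remain useful in validated genotypes and below comet sensitivity, where an absent tail cannot prove complete repair.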